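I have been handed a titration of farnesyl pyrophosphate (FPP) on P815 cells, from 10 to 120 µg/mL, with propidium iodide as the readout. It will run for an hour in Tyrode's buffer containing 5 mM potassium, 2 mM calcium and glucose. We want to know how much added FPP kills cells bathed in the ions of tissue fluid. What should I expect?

Potassium can block this death, but 5 mM is far too little to matter. What catches my eye is that the agent goes into a liquid that can precipitate it, so some may never arrive. FPP can behave that way with calcium, which is probably why cells respond to just 9–12 µg/mL when given it in saline ten minutes before the calcium.

That loss would count as an artefact if I wanted the most economical assay. My question, though, concerns tissue fluid, where calcium is always present. Any FPP lost to calcium belongs in the answer, and a calcium-free interval could overstate its potency under those conditions.

I expect little at the bottom of the series, with death becoming detectable around 30–60 µg/mL. I will go ahead with calcium present throughout.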